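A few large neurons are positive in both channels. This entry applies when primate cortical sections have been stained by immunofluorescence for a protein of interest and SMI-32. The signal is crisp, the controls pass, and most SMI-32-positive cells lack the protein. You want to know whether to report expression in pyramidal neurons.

The overlap may come from large multipolar cells, probably interneurons, whose dendrites also bind SMI-32. Although most SMI-32-positive neurons are pyramidal, a small subset selected by another protein need not include any. Neither size nor antibody controls can decide this.

1. Look across the target-positive population. Mostly multipolar cells alongside negative pyramids should raise suspicion.
2. Connect labeled dendrites to cell bodies in confocal stacks. Look for a pyramidal soma with a dominant, pia-directed apical dendrite, and leave fragments unscored.
3. Pair the target with neurogranin or CaMKIIα in the same area. Preserve the target staining conditions, or verify that the large cells remain detectable.
4. Add GAD67 and parvalbumin, treating absent GAD67 as inconclusive.

Steps 2 and 3 decide the label, so leave the type undetermined until both are done. Report pyramidal expression if both support it, probable interneurons if the cells are multipolar and lack the independent marker, and an unresolved identity if they conflict. How often these cells occur is unmeasured, and your target may truly be pyramidal.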